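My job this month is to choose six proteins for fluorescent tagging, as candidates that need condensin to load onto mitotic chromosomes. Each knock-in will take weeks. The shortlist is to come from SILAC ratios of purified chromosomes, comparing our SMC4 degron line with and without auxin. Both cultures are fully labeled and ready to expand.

I should build the shortlist from chromosomes isolated separately and then mixed at equal DNA mass. Once the core histones look balanced, I will rank by log2(R_protein/R_H4), taking R as auxin/untreated.

Pooling cells beforehand could roughly halve the relative recovery of condensin-depleted chromosomes, sending me off to tag proteins whose binding never changed. Dividing by H4 might not rescue those data, since it could inflate background proteins. Fragility is only the likely cause, so I will compare pilot DNA yields and stain intact cells before ordering constructs.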